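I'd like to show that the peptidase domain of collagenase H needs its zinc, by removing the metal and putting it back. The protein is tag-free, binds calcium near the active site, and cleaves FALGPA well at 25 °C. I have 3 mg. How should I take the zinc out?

Your argument will depend on the emptied protein still being able to work. Any extraction that leaves lasting damage breaks that link, and a needed component then looks useless when returned.

A calcium-sparing chelator is tempting here, but could give you just that false negative. The corresponding domain of collagenase T can fail to recover from overnight 1,10-phenanthroline with zinc, calcium or both, perhaps through distortion of the site, yet recover from EDTA when given both metals. Reports are mixed, and for your enzyme this is only a suspicion.

So let a small pilot choose. Incubate portions overnight at 4 °C with 10 mM EDTA, 10 mM phenanthroline or no chelator. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2, and give each nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both. Don't demand a dead baseline, as success may be a few-fold rise over substantial residual activity. Use whichever chelator allows recovery closest to the mock given both metals.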